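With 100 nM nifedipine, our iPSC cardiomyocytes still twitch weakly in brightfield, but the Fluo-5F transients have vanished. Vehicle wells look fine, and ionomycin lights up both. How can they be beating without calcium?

They are most likely still beating on calcium, with transients too small for Fluo-5F to show. Its Kd is about 2.3 µM, so it responds weakly near resting levels, and 100 nM nifedipine usually blocks only part of the L-type current. Ionomycin drives calcium far higher, so it confirms loading without testing sensitivity.

Repeat in sister wells, with and without nifedipine, using Cal-520 or Fluo-4, both with Kd values around 0.3 µM. Start with 2 µM AM ester and 0.02% Pluronic for 30 minutes at 37 °C (about 60 for Cal-520), then wash and rest for 20 minutes. Keep loading light, since extra buffering can suppress weak beats. Record at 50 frames per second or faster, pacing at about 1 Hz if the cells will follow. These dyes can approach saturation during full beats, so similar peaks in both groups would not establish equal transients.

Check for twitching in the same field immediately before and after fluorescence imaging. Dye loading or cooling could stop already weakened cells, in which case use less dye and hold them at 37 °C.

If you must keep Fluo-5F, average 30 to 50 beats aligned to the stimulus or contraction, using regions larger than the moving cells to limit motion artefacts. Finally, run a nifedipine series from 10 nM to 3 µM, protected from light. With the more sensitive dye, transients and twitching should fade together.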